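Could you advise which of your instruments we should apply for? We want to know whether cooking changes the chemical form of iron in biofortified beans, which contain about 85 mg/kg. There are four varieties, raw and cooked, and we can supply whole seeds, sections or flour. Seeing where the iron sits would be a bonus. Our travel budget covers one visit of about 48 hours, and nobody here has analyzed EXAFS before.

Apply for the bulk X-ray absorption beamline, requesting iron K-edge XANES in fluorescence mode with a cryostat. Your question concerns average chemical form, which a large beam on flour measures far better than a few microprobe spots. At 85 mg/kg, XANES is practical with a multielement detector, and you can analyze it by comparison with references, without EXAFS experience.

I'd plan the visit like this:

1. Prepare three independent batches of each variety, raw and cooked, giving 24 samples. Cook in deionized water in glass, freeze-dry, and mill in zirconia or agate to avoid iron from steel. Press undiluted pellets and store them dry and sealed. Measure total iron in the beans and cooking water to track losses.
2. Bring ferritin, Fe(III) phytate, Fe(III) citrate, ferrihydrite, Fe(II) sulfate and, if possible, iron nicotianamine. Ferritin and phytate matter most, since heating may release ferritin iron that phytate then binds.
3. Allow about six hours for setup, references and beam damage checks, then 30 hours for samples at roughly 75 minutes each. Run one raw and cooked pair from every variety first, so that lost time only costs replicates.
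4. Keep the last 12 hours for delays or EXAFS on one pair. That helps if the XANES differences are subtle, because iron has iron neighbors in ferritin and mainly phosphorus neighbors in phytate. Ask in the proposal for staff help with this.
5. Use linear combination fitting in the free program Athena, with two or three components. Treat changes below about ten percentage points cautiously.

Drying can oxidize Fe(II), so also bring one pair as frozen pastes to check.

The microprobe would be the better choice only if location became your main question, such as seed coat versus cotyledon. For now, ask whether a few sections could be mapped by mail-in. Otherwise, Perls staining and ICP analysis of dissected coat, cotyledon and embryonic axis will give you much of that picture at home.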